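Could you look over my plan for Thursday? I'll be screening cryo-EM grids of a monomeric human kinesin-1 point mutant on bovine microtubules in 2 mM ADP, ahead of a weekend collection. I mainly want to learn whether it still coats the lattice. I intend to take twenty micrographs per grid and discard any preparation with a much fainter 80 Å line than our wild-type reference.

Don't discard on that basis, because poor order also dims the line. N255K combines a faint line with roughly wild-type decoration, at least to the eye, and yours may or may not do the same.

Align segments from unbroken microtubules and sum equal numbers for mutant, wild-type and bare specimens, using comparable images. Inspect the density beyond the wall. Also verify that, in your ADP buffer, the motor sediments with microtubules and stays soluble alone. If it binds but density is low, improve the grids. If density is near wild type, collect, expecting modest resolution.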